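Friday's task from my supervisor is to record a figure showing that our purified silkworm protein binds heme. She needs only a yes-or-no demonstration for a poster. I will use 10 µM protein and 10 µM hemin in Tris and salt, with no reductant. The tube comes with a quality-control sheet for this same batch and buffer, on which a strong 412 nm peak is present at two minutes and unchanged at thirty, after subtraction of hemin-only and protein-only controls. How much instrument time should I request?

The thing that could turn this into an all-day job is a slow signal. I remember that purified HtpA from Shewanella oneidensis goes more than four hours before showing its peak when it is given hemin without reductant. Adding 5 mM dithiothreitol brings that peak forward and increases it. That is why, faced with a blank early scan of a suspected carrier, I would follow it for six hours with and without dithiothreitol before calling it negative.

My sheet answers the timing question, though. This very batch, in this buffer, gives a strong peak within two minutes and holds it. The controls have been subtracted, so free hemin does not account for it. Whatever holds HtpA back is not hiding this protein's signal, and I am not being asked for an affinity or a binding ratio.

I will dissolve hemin freshly in DMSO, prepare the mixture and its two controls, and scan from 300 to 600 nm after a few minutes. Then I will correct for buffer, subtract the controls and plot the result. I am requesting half an hour.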